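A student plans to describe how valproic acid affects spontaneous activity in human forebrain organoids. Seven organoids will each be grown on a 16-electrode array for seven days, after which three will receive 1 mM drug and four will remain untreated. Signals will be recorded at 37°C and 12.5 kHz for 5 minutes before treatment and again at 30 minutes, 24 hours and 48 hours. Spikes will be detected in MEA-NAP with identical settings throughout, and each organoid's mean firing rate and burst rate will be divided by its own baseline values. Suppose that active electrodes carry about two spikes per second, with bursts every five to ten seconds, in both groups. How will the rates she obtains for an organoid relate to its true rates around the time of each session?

Let's imagine that her rates turn out to be wrong, even though the untreated organoids looked steady and the detection settings never changed. Working backwards, we reach something neither safeguard checks, which is whether five minutes represents the activity around that session. An unrepresentative baseline would be especially awkward, because it enters all three later ratios.

So let's count what we capture. In 300 seconds, an active electrode gives us about 600 spikes and 30 to 60 bursts. Independent spikes would give a counting error of roughly 4%. Since spikes cluster, bursts are the more cautious unit, and they give roughly 13 to 18% if they arrive at random, or less if they are rhythmic. We shouldn't expect sixteen electrodes to shrink that fourfold, because they may share the same bursts. Dividing by an equally noisy baseline brings us to roughly 18 to 26% for one organoid's ratio. That could obscure a subtle drug effect, but it is scatter with no preferred direction in the measured rates. Recording for longer would tighten the estimate without changing its expected value.

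For the window to mislead us badly, we would need activity to switch between long silent and busy periods lasting minutes, or bursts so rare that we caught only a handful. With bursts every five to ten seconds in both groups, we sample dozens of cycles, and nothing here points to large, slow swings. She can look for drift by comparing the two halves of each recording.

We should therefore expect her firing and burst rates to be close to each organoid's true rates at the electrodes around each session, typically within roughly 10 to 20%, with no systematic inflation or reduction from the recording length. Five minutes is adequate for the description she plans.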